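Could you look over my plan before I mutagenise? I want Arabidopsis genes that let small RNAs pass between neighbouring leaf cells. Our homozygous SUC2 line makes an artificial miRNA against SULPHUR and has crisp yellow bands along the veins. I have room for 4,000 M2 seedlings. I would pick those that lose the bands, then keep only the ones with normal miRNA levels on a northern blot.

Change the promoter first. Those bands partly reflect phloem delivery and primary plasmodesmata, so they can survive a real defect in local movement. Express the miRNA from epidermal ATML1, which makes bleaching depend on crossing secondary plasmodesmata into the mesophyll. Mutagenise a pale, fertile line and pick partly regreened blades, ideally with SULPHUR still silenced in the epidermis.

Relax the blot filter too, because movement mutants can contain less miRNA. Before rejecting one, divide its mesophyll miRNA level by its epidermal level. A ratio below the parent's suggests impaired movement.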